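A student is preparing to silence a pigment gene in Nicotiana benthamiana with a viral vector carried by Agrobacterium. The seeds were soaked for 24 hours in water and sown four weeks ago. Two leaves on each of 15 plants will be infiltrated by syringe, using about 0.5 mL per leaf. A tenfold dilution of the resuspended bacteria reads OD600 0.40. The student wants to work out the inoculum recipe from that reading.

The usual first choice is an OD600 of about 1.0, and it is appropriate here. A much lower target is called for when germinated seeds are steeped in Agrobacterium for hours, because dense suspensions can then reduce silencing. These seeds were steeped in water, and the bacteria will enter established leaves, so the standard calculation applies.

Optical density arises from cells scattering light and is roughly proportional to their concentration in dilute samples. The stock therefore has an effective OD600 of 10 × 0.40 = 4.0.

Adding buffer leaves the number of cells unchanged, which gives stock OD600 × stock volume = target OD600 × final volume. Rearranging gives stock volume = target OD600 × final volume / stock OD600.

The plants require 15 × 2 × 0.5 = 15 mL, or 20 mL allowing for spills. The student thus needs 1.0 × 20 / 4.0 = 5 mL of stock and 15 mL of infiltration buffer. An empty-vector control is diluted to the same density, and knockdown is later checked in new leaves by RT-qPCR.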